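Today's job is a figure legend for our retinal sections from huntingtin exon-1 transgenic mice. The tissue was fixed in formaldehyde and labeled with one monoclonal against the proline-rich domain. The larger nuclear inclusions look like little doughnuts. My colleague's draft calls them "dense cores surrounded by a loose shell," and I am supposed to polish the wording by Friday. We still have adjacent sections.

I cannot justify "dense cores" yet, because another clone against that domain might stain these doughnuts right through. I will look up our epitope, then co-stain adjacent sections with rim-labeling and pure proline-repeat antibodies from different hosts, without retrieval, and compare profiles across each center. If one fills the other's hole, IgG can evidently enter, and the legend should say that epitope availability differs between rim and core. If neither does, I will try more clones. Until then, I can only write that this epitope was detected at the rim.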